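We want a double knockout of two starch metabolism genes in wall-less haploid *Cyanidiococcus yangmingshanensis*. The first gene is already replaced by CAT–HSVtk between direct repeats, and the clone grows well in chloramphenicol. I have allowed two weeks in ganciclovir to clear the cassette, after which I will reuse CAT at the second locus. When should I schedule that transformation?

Allow about three weeks plus cloning time, and change the drug. Although ganciclovir works in *Galdieria*, it barely restrains HSVtk-bearing *Cyanidiococcus*. Your recipients would remain chloramphenicol resistant, hiding any new transformants.

Use chloramphenicol-free MA medium with 10 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU). This dose rests on one strain background, so grow your clone and wild type with and without it. By day 7, most treated carriers should be dead and wild type alive. Keep incubating for regrowth near day 21. Transform once a clone shows excision by PCR and is chloramphenicol sensitive again.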